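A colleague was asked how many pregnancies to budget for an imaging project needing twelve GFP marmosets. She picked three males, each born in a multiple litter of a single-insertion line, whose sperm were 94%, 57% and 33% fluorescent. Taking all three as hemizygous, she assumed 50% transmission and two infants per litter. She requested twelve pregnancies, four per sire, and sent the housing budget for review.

The budget assumes three carriers, which fluorescence cannot establish. A marmoset that shared fetal blood with a transgenic littermate can have glowing sperm without inheriting the gene. Evidence on this is scant, but one such sire would cut the expected twelve carriers to eight.

Before approval, she should run controlled transgene PCR on each male's sperm and on his skin fibroblasts, depleted of blood cells by freezing, thawing and reculturing for at least five days. She can then apply 50% to males positive in both, replace double negatives and recalculate.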